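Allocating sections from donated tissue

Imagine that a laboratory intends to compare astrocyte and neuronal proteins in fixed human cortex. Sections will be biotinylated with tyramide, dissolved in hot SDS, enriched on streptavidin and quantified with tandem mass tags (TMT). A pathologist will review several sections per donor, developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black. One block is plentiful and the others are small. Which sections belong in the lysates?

The reviewed sections may belong there too. It is tempting to assume that avidin and chromogen ruin them for capture, yet large pools of fixed mouse brain can give similar relative abundances with or without this stain. Small human samples differ enough to need their own check, which the plentiful block can supply.

Biotinylate one batch and divide it into at least four aliquots. Treat half with ABC and chromogen, and give the rest neither. Sonicate each in 4% SDS, 1% sodium deoxycholate and 50 mM triethylammonium bicarbonate, and heat for an hour at 99 °C. Measure protein yield, then capture equal inputs at the scale the small blocks will allow. After digestion, compare the amounts of peptide released, followed by the TMT profiles.

The peptide measurement matters especially for scarce tissue, since normalized profiles can look alike even when material has been lost.

Consistently lower recovery or shifted profiles mean that the pathologist should receive only spare sections. When both measures agree within replicate scatter, balance staining across groups and keep the reviewed sections for proteomics.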